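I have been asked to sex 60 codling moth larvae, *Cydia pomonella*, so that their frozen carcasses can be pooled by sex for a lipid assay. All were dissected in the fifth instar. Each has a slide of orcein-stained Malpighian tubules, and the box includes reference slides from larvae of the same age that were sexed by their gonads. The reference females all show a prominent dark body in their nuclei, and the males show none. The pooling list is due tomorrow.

Before I assign tubes, can I trust a blank slide from a larva this old? That becomes a problem when the W chromatin body fails to keep up with the growing nucleus. In *Lobesia botrana*, a female that would be easy to recognise in the third instar may show almost nothing by the fifth, and she would end up in a male pool.

These are codling moths, though. In this species the body stays large and single at high ploidy, and the reference females confirm that for the stage I am reading. The reason for distrusting late negatives does not apply, so I will score them in the ordinary way.

I will look through many nuclei on each slide, with the references to hand. A consistent body sends the carcass to a female pool, and well-stained nuclei without one send it to a male pool. I have no reason to request younger larvae or wait for pupae. The slides I have will settle the list by tomorrow.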